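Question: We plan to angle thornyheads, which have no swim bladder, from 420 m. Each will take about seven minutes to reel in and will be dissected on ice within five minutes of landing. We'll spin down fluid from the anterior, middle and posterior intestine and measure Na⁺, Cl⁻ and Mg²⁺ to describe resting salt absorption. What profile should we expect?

Best answer: Your clock starts at landing, after a fast trip through a liquid that can enter the compartment you want to measure. Anything entering a tube from one end alters that end most, creating a gradient with no help from the tube's wall.

Seawater is richer in NaCl and poorer in Mg²⁺ than intestinal fluid. So expect high anterior Na⁺ and Cl⁻, falling towards the rear, with diluted anterior Mg²⁺. That looks just like progressive absorption, although resting fish may have no detectable NaCl gradient.

The ascent probably pushes seawater into the gut, even without a swim bladder, so get your resting values from recovered fish. Keep most of the catch in aerated seawater at bottom temperature, and sample at intervals from about nine days until values level off. Don't feed or handle them for four days beforehand. Gut and plasma osmolality should then nearly agree. Report the deck dissections as a post-capture comparison.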